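Surface plasmon resonance is meant to measure binding, partly by timing how fast a ligand leaves a protein-coated chip. Some enzymes look misleadingly weak when densely packed, probably because they assemble and cleave the ligand, and every departure is booked as dissociation. In general, a reading fed by two sources overstates whichever gets sole credit.

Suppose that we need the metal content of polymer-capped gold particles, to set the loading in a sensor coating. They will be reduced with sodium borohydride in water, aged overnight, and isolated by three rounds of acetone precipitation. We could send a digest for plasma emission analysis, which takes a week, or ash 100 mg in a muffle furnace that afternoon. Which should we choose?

Ashing counts everything that stays, just as the chip counts everything that leaves, so any second source raises the answer. Here that source would be a material, sodium borate from the spent reductant. It can accompany silver particles through repeated acetone precipitation, and should be suspected with gold. The coating would then contain less metal than stated.

Choose the emission analysis, because borate survives the furnace and even constant-weight ash gives only a maximum. Dissolve a weighed portion in aqua regia and set the loading from the gold found. Before relying on ashing, check that it agrees with this assay, and test any excess for boron and sodium.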